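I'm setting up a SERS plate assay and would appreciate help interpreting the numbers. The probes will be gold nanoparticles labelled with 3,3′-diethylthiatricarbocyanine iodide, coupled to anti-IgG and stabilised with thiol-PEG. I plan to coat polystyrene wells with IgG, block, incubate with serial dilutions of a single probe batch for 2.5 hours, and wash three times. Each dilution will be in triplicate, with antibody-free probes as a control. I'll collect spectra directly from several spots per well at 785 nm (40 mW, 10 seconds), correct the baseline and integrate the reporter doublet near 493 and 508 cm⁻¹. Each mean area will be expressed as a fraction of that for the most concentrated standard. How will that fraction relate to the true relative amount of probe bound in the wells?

The fraction should be a good estimate of the relative amount of probe bound, so 0.5 means about half as much as in your top standard, within replicate scatter. All the probes come from one batch and have the same average dye loading and enhancement. At fixed settings and focus, peak area therefore scales with the number of particles sampled, and averaging several spots smooths out patchy binding.

Reading directly in polystyrene does add the plastic's spectrum, which would inflate the low fractions if a substantial band fell inside your integration window. However, its strongest band is near 1001 cm⁻¹, and the nearest appreciable one is around 620 cm⁻¹, more than 100 cm⁻¹ from your doublet. These bands are far too narrow to reach it, and baseline correction removes the smooth background.

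Your antibody-free wells will show how much binding is nonspecific. If the curve flattens at high probe concentrations as the coating fills, the fraction is still correctly reporting how much probe is bound.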